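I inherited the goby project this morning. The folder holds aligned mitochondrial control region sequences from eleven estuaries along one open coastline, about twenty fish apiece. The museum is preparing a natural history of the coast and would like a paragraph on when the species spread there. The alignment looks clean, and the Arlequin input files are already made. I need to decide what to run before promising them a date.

Getting τ from the spatial expansion model is easy, but what would a passing fit tell me? That model draws one hump away from zero. If my mismatch distributions have two, it may settle on the larger and pass anyway. Estuaries with the same past could seem to have been colonised ages apart.

So I need pictures first: each variable estuary against its fitted curve, then the whole coast pooled. An estuary can lose a hump by chance, while pooling can create one, so I will look for humps that show up both ways.

A lone, consistent hump with a good fit lets me quote τ and its bootstrap interval. Two mean no averaging. I would simulate one spatial expansion and then two, 1,000 times each at my sample sizes, checking the envelopes and whether single runs vary among estuaries as mine do.

Each supported mode, divided by twice the whole fragment's yearly mutation rate, gives an age. The museum gets ranges, with two dates marked tentative until haplotype maps and nuclear loci address secondary contact.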